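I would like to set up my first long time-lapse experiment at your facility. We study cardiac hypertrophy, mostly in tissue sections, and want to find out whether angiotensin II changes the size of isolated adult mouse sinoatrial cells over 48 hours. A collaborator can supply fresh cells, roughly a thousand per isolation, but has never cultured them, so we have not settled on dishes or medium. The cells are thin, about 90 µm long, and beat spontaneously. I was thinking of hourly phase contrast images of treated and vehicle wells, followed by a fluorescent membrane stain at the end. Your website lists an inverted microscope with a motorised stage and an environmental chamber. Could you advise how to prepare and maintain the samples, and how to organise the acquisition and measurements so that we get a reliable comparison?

Your plan is workable, but I would first run an untreated 48-hour pilot, because culture alone can shorten and round these cells enough to mask any effect of angiotensin II.

1. Coat glass-bottomed wells with 20 µg/mL laminin. Seed 150 to 200 cells per well in droplets or silicone inserts so that they are easy to find. Allow two hours for attachment in M199 with 5% serum and a contraction inhibitor.
2. For the inhibitor, I would use 20 µM (S)-nitro-blebbistatin, which helps preserve length and spindle shape for about 40 hours. In 10 mM BDM or without an inhibitor, the cells tend to shorten and round up, although a few still look fresh. Ordinary blebbistatin fluoresces and is phototoxic in blue light. Preservation varies between labs and may not last 48 hours, so compare (S)-nitro-blebbistatin with BDM in your pilot, scoring length and spindle-shaped fraction across whole fields. Stopping contraction may blunt growth, so include an inhibitor-free pilot well.
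3. Change gently to serum-free M199 with the inhibitor, 0.1 mg/mL BSA, insulin-transferrin-selenium and antibiotics, since serum itself promotes remodelling.
4. Equilibrate the chamber for two hours at 37 °C with humidified 5% CO₂. Fill spare wells with water, because evaporation shrinks cells.
5. Take baseline images, then add vehicle or 100 nM angiotensin II, renewing both at 24 hours. If numbers allow, include angiotensin II plus 1 to 10 µM losartan to test specificity.
6. Image hourly with 20× phase contrast and autofocus, following 40 to 50 isolated cells per condition, chosen at baseline. If cells are beating, record a one-second burst and measure the most relaxed frame.
7. Finish with fluorescent wheat germ agglutinin, at 5 µg/mL for ten minutes, and image promptly at 40× to check your outlines.

Measure area, length and width blind to treatment, relative to each cell's baseline. Set exclusion rules beforehand and report death and rounding in each group, since selective loss can mimic growth. Start with four to six isolations, each split across conditions, and treat the isolation as your replicate. Spreading also increases area, so confirm a positive result with confocal volume measurements.

If the pilot cells fare poorly on the stage, keep them in an incubator on gridded dishes and photograph the same cells at 0, 24 and 48 hours.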